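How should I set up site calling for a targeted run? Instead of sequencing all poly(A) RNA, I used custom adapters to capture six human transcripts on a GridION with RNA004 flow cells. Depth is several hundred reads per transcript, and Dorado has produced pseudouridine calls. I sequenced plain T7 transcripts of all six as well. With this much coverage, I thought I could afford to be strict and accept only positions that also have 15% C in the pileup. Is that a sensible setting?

RNA004 basecalling usually reports pseudouridine as U, so real sites often have hardly any C in the pileup. Targeted capture does not alter this. Extra depth just measures the small mismatch more precisely, and your rule could still reject fully modified positions.

Get your strictness from the T7 controls. Run them through the same model and thresholds, and tabulate false-positive rates by centred 9-mer. At each nonvariant site, use only reference-matching reads labelled modified or canonical, with a minimum of 20. Compute the modified fraction, deduct the corresponding control rate, and rank results of 0.20 or above. Never credit C reads as modified, because alleles and misalignment produce them too.

Flag calls in simple repeats or within five bases of another likely modification, and follow up high-mismatch, low-Dorado positions separately. Only an independent assay, such as chemical mapping, justifies high confidence.

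Reports from different labs conflict, so your targets could be exceptions. With only six transcripts, it is practical to check the key sites against matched oligos with and without the modification.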